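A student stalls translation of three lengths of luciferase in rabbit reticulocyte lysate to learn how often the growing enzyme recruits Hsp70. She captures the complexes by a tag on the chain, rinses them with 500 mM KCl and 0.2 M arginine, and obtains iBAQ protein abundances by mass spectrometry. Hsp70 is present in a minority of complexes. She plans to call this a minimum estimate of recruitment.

**The rinse contains high salt and arginine. Why does that matter?**
It can detach 40S subunits, uncovering ribosomal segments that Hsp70 may grip. Her supposed minimum could overstate chain binding.

**What should she check?**
She should divide iBAQ values by the 60S protein mean, look for 40S depletion, compare Hsp70 across lengths, and locate it by crosslinking mass spectrometry.

**What would indicate background?**
Hsp70 would stay constant and crosslink only to the ribosome, although the chain crosslinks elsewhere. This mechanism is inferred from limited human evidence, so her rabbit complexes need testing.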